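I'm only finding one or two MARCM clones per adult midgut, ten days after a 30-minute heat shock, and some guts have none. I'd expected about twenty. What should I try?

My best bet is too little FLP induction. Thirty minutes is short for adult midgut, especially in an air incubator, where the vial spends much of that time warming up. Try 60 minutes in a 37°C water bath, using empty vials submerged to above the bottom of the plug, and repeat the next day. Use well-fed, mated females three to five days old, since their stem cells divide more than those of males or virgins.

If that isn't enough, consider these in order:

- Too few stem cells may be dividing, which mitotic recombination requires. Give fresh yeast paste for two days before and after the shock. A day on 3% DSS in 5% sucrose beforehand is a fallback, if injury won't confound your experiment.
- Mutant clones may form and then be lost. Compare with a wild-type FRT control at days 4 and 10.
- You may be missing small or dim clones. Stain with anti-GFP, scan both walls of the gut, and keep flies at 25°C for good Gal4 activity.
- The stocks may be mixed or the hsFLP weak. Confirm that you're dissecting the right non-balancer progeny, which could explain the empty guts, and try a proven MARCM stock.

You can separate most of these in one round by giving control and experimental flies no shock, your current shock or two 60-minute shocks, then scoring about ten guts each at both times. More clones with the stronger shock means induction was limiting, while a decline only in mutants indicates clone loss. If unshocked flies also have one or two, you've probably been counting background from leaky hsFLP.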